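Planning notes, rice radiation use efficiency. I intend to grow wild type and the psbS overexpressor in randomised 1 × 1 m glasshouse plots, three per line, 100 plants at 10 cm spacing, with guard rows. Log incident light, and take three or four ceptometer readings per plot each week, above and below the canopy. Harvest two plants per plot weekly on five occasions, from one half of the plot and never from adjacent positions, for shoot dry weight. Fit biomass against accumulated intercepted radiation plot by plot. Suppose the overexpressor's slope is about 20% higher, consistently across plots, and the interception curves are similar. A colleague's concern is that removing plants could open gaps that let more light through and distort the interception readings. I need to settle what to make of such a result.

I should read this as roughly 20% higher radiation use efficiency, on a shoot biomass basis, in the overexpressor under these glasshouse conditions. It makes more dry matter per unit of light intercepted.

Could the harvest gaps account for it? Only ten of each plot's 100 plants are removed, and just eight are gone before the final harvest. Each leaves a small, isolated space that neighbouring tillers and leaves will largely cover. Half of the plot stays intact, so I can take the ceptometer readings there. Even with readings across the whole plot, an 8% loss of leaf area in a well-developed canopy would reduce interception by only roughly two to three percentage points.

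Both lines also undergo the same removals, so any small bias would move their slopes in the same direction. To create the difference, gaps would have to cause interception to be underestimated by about a sixth in the overexpressor alone. The sampling is far too light for that, and the similar interception curves give no hint of it.

I will keep the design, convert dry weight per plant to an area basis at 100 plants per square metre, and fit one slope per plot. I will compare the three slopes for each line and report the means in grams per megajoule, with a confidence interval for the difference. The gain can be attributed to better conversion of intercepted light into shoot biomass.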